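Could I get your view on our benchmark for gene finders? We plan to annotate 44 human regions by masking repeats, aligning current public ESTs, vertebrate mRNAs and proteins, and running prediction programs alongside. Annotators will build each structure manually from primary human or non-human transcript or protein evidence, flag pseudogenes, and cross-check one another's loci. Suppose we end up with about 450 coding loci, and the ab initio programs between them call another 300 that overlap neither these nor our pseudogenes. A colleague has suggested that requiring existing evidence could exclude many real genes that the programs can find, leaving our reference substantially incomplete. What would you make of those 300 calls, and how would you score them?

Let's start with what a real gene must do to land among those 300. It must escape human ESTs, vertebrate mRNAs and protein homology, yet look conventional enough for a program to recognise it. Our colleague's concern has a basis, since genes expressed rarely, briefly or in few tissues can be missing from transcript libraries.

But we accept evidence from other species and related proteins, so low expression alone won't usually hide a gene. It generally has to be poorly conserved too, and such genes are often short or atypical, which makes them hard for predictors as well. Meanwhile, human DNA offers abundant chance splice sites and open reading frames, and pooling programs accumulates each one's mistakes.

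How many would have to be real? To leave our reference even 10% incomplete, we need 50 distinct new genes, or one call in six. My rough expectation is a few percent, perhaps five to fifteen calls, and some would be fragments or extra exons of genes we already have. That would barely move the benchmark.

So we read the 300 as overwhelmingly false predictions and score them as false positives, each against the program that made it, stating that the reference is evidence-based. We can list them separately and test a random sample by RT-PCR across predicted junctions in several tissues, sequencing the products, with calls shared by several programs tested as their own group. Any confirmed coding genes go into a revised reference, but we should expect it to remain substantially as it is.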